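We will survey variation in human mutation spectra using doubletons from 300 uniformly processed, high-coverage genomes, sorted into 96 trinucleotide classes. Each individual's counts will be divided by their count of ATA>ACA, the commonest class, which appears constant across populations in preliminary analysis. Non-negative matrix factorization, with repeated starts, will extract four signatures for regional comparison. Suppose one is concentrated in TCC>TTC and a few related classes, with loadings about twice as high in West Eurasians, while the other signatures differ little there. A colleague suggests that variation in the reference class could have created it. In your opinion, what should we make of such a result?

Let's write down what the normalization does. We divide all of a person's 96 counts by one number, so a shortage of ATA>ACA raises every other class by the same factor. To double a loading that way, we would need the reference class to be roughly halved, relative to other mutations, in West Eurasians. We would then expect their other signatures to rise about twofold too. Instead those barely move, and the reference looks constant in the preliminary analysis. Most simply, if we take the ratio of TCC>TTC to any other class, the denominator cancels, so it cannot create a selective excess.

Could the denominator be too noisy? As a rough estimate, we have several thousand to tens of thousands of doubletons per person, with a few percent in the reference class. That gives a few hundred counts and sampling noise of around 5 to 10%, which shrinks further in a regional average. We are setting that against a 100% difference, and the noise again scales all classes together.

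We might also wonder about artefacts confined to certain classes. But a doubleton normally has to appear in two people, which largely excludes private somatic mutations and random errors. A recurrent error would have to favour both these contexts and West Eurasian samples despite uniform, high-coverage processing, and nothing here points to that.

So we should read this as a real enrichment of TCC>TTC and related mutations among West Eurasian rare variants, most likely reflecting a mutational process that was more active in their ancestors. We can show our colleague the same excess as a fraction of all doubletons, without factorization. The twofold figure describes that signature's loading, so it does not imply a doubled overall mutation rate, identify the cause, or show that the process is still elevated today.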